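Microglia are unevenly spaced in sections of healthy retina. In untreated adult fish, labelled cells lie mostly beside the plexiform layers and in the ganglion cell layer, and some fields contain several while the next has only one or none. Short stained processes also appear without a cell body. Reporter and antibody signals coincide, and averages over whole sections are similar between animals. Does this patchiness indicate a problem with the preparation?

No, this is what healthy retina normally looks like in sections. Microglia are sparse and sit mainly along the plexiform layers and in the ganglion cell layer, so a thin slice catches several cell bodies in one field and none in the next. With an average of two cells per field, chance alone would leave roughly one field in seven empty. The isolated processes belong to ramified cells whose bodies lie in neighbouring sections. Agreement between reporter and antibody, together with similar averages between animals, is good evidence that the preparation is sound.

You can carry on with the same protocol, and a few counting habits will keep the patchiness from adding noise:

1. Count whole sections, or tile from margin to margin, because choosing fields by eye favours those with cells in them. If you do sample fields, place them at fixed intervals and keep the zeros.
2. Score a cell only when the label surrounds a DAPI-stained nucleus. A z-stack at about 1 µm steps settles doubtful cases, and processes on their own should be left out.
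3. Use about four to six sections per eye, at least 30 to 50 µm apart, so that no cell is counted twice. Keep the thickness and orientation constant, with the optic nerve head as a landmark.
4. Express counts per millimetre of retinal length, split by layer if that matters to you. Length is a safer denominator than area if you later compare with injured retina, which can swell or thin.
5. Average the sections to give one value per fish, since the animal is your replicate, and count blind to group.

If you want to study spacing or branching itself, a retinal flat mount imaged by confocal is the better preparation, because it shows whole cells and their territories. For comparing numbers, your sections are fine, and these untreated fish give you a baseline variance for choosing group sizes.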